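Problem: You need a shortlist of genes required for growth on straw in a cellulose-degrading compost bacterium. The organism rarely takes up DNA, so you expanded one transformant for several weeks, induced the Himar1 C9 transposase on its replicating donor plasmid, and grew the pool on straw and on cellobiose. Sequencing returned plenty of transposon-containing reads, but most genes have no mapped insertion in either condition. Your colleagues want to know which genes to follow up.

The usual response is to repeat the library with C9 and induce harder. That cannot help if working donors disappeared during expansion. Leaky expression can destroy the plasmid or disrupt essential genes, and the losses compound each generation. This mechanism is inferred rather than directly measured, so check your strain before ranking genes.

1. Passage fresh transformants under selection for at least the full production period, alongside empty-vector, transposon-only and transposase-only controls. Decline confined to the complete construct points to premature transposition. Getting a colony does not prove stability.

2. Pick the most active enzyme that lasts. C9 (Q131R plus E137K) remains the first choice when a short expansion on a temperature-sensitive plasmid is enough. If its transformants fail or dwindle, change to E137K alone. In E. coli, this has roughly 20 times wild-type activity, against 50 times for C9.

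3. When making that change, put a riboswitch behind the inducible promoter, favouring low background over high output. This combination with E137K is stable and active in Chlamydia, but repeat the passage test in your organism. If decline continues, reduce translation further or use Q131R alone or wild-type Himar1.

4. Try each inducer separately and both together. The riboswitch may simply dampen translation without responding to its ligand.

5. Expand the stable strain, induce enough cells to make up for the weaker enzyme, and sequence samples with and without induction. Count distinct junctions between transposon and chromosome, because nearly all transposon reads can come from plasmid. If a site keeps recurring, compare independent transformants to tell a hotspot from an early clone.

6. Combine separate inductions until new sites level off, making sure that sequencing depth is not the limit.

Then repeat the growth comparison and shortlist genes whose mutants persist on cellobiose but are depleted on straw.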